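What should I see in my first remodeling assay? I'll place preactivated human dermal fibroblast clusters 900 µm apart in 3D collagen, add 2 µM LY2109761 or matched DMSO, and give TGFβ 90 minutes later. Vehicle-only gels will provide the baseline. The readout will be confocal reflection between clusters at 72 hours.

**Best answer:** You're judging a target by one concentration of its inhibitor, which can mislead if the compound also moves another pathway controlling the readout. That requires enough compound to engage the other pathway. With LY2109761, 20 µM induces remodeling through MEK–ERK, probably off target, despite silent SMAD and healthy cells, so the receptor looks irrelevant.

Your dose is 2 µM, however, in the very cells and assay where that amount suppresses remodeling. It silences SMAD and prevents TGFβ's activation of ERK.

Expect a strong signal between clusters with TGFβ, and a clearly weaker one with the inhibitor. Go ahead as written, averaging a fixed, cell-free region through each stack, and report the fraction of the TGFβ-induced increase that the drug removes.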